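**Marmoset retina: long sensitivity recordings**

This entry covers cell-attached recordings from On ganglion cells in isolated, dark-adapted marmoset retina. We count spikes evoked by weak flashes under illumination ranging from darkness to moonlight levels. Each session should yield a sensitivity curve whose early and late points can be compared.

In macaque On parasol cells, dark gain is nonlinear, just under maximal and altered by previous light, even without meaningful bleaching. Marmosets may differ.

1. Complete dark flashes at several strengths first, because exposure can inflate later dark responses and disguise rundown.
2. Next, establish a reference near 0.05 isomerizations per rod per second, because dim light should relieve the nonlinearity.
3. Verify proportional, repeatable responses there, because this level is borrowed from macaques.
4. Revisit it with unchanged flashes after every background, and reject persistently shifted stretches, because they indicate drift.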